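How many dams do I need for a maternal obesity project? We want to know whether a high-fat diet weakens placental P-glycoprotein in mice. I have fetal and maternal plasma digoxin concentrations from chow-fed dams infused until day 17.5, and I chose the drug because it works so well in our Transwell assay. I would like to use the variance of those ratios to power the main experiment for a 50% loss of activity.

**Best answer:** Change the probe before calculating numbers. Mouse placental P-gp sits between two syncytial layers linked by gap junctions. Narrow, poorly permeable digoxin appears to slip through these and miss the pump, a shortcut your Transwell assay cannot reveal. Halving activity should raise its ratio by under 20%, against roughly 75% for bulky, lipophilic paclitaxel. Take your variance from a steady-state paclitaxel pilot, ideally including knockouts, since the shortcut remains an inference. Measure binding by equilibrium dialysis on both diets, and multiply each ratio by the fetal unbound fraction over the maternal one.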